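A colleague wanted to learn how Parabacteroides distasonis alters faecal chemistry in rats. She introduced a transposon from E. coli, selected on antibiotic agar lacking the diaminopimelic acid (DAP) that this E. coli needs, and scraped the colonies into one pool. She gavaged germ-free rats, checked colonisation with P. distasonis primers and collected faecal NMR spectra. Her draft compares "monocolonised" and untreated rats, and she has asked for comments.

The word "monocolonised" needs more support. Donor cells can outlast that selection, get scraped into the pool and reach a gut with little competition. Her primers would never register them, although their metabolism could alter the spectra.

She should incubate the actual inoculum in air on plates with and without DAP. Even if these stay blank, she should run E. coli qPCR on faecal DNA, including untreated rats, extraction blanks and a donor spike. Positives need confirmation by culture and donor-specific markers. Until then, she should write "rats given the library" and acknowledge possible carryover.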